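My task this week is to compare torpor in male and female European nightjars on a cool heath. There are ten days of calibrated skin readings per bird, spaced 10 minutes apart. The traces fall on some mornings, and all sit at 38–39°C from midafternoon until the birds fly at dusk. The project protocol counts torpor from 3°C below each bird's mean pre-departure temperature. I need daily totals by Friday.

Before using the protocol, I need to know whether the reference readings come from warm birds. They would mislead me if the animals stayed cold for days or left before their skin registered rewarming. The threshold would then sink, and I would miss torpor in the heaviest users.

Here, every trace is high and level for hours before dusk, in both sexes. That gives me the warm reference I need, so I'll follow the protocol as written.

I'll average each bird's pre-departure readings and take off 3°C, which will put the thresholds around 35–36°C. Two or more readings in a row below that line will count as a bout. I'll total those minutes between the last return to the roost and the next departure, leaving out days with more than an hour missing, and note each day's minimum as well. Then I'll compare the sexes, allowing for repeated days from the same bird. I'll describe the totals as estimates from skin temperature, since we did not measure core temperature.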